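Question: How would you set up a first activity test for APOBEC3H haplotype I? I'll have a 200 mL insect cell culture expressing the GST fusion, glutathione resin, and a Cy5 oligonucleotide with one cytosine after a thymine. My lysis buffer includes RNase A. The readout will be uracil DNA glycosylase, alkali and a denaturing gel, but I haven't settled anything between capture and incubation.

Best answer: People usually warn about inhibitory RNA, which your lysis buffer already addresses.

Think instead about how far you purify before the first measurement. Each manipulation is a chance for a delicate enzyme to fail, and without an earlier reading, "never worked" and "stopped working" look identical.

For your construct, the reported trouble is elution, which can remove all detectable activity for reasons unknown. Don't rely on RNase to prevent that. You could discard a perfectly good clone over a blank gel.

Leave the fusion on the resin, and never take a negative eluate to mean an inactive enzyme. Wash with cold PBS containing 250 mM NaCl, with and then without 1% Triton X-100. Make a 50% slurry in assay buffer and use it immediately, as it deteriorates even at 4°C. Mix 18 µL with 2 µL of 1 µM oligonucleotide, keep the beads suspended for two hours at 37°C, and take the supernatant into your readout. Include E56A catalytic mutant beads, which should give no product.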